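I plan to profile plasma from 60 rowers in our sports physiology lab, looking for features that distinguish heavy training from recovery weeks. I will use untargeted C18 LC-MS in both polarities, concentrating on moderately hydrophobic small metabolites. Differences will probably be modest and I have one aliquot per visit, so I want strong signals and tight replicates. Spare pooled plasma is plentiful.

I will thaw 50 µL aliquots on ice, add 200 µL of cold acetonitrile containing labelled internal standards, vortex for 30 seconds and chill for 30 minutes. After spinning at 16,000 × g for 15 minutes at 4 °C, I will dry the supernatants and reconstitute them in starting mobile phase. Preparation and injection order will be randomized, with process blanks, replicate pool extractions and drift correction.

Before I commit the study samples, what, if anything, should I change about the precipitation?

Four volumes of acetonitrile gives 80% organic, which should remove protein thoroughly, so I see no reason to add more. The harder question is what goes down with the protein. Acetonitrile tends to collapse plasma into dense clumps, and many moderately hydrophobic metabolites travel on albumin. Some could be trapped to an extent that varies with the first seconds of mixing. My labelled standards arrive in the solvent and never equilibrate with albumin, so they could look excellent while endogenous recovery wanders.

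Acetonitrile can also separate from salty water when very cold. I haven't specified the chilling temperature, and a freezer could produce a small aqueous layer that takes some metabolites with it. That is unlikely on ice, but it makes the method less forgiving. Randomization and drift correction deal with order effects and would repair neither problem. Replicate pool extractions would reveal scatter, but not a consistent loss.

Chilling on ice settles the phase question, which leaves me asking how to get metabolites off albumin before it collapses. Binding depends on the protein's fold and often on a charged group on the ligand. Lowering the pH disturbs both, so acidifying the plasma should reduce the risk of losing my compounds in the pellet. It has to happen before that pellet is discarded, and plasma is buffered, so a trace of acid may do little. Formic acid is volatile and suits the mass spectrometer, and about 1% in the sample is the empirical working level.

I will add 5.6 µL of 10% aqueous formic acid to each 50 µL aliquot, vortex for 30 seconds and hold briefly on ice for a fixed time. Then I will add 220 µL of cold acetonitrile with the standards and continue as planned. Some compounds may suffer in acid, so I will first extract six pool aliquots each way and confirm that endogenous features in my retention window become stronger and less variable, looking at both polarities.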